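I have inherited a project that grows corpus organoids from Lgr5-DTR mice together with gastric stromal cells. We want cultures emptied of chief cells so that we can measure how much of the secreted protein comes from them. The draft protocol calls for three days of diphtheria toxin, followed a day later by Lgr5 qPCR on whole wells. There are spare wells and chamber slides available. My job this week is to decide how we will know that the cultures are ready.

What would that qPCR actually measure? It is roughly expressing cells multiplied by transcripts per cell, and Lgr5 transcription responds to Wnt and R-spondin. In the corpus of these mice, Lgr5 can sit at control levels a day after three daily doses even though chief cells have nearly vanished. The likely reason is that stromal Rspo3 rises and surviving gland and isthmus cells turn Lgr5 up. An in situ probe would detect those survivors too.

My wells contain stroma, and three days leaves time for a response. Still, the mouse evidence is slim, other labs' findings are mixed, and cultures may behave differently. I need to test this here.

First, I will stain untreated cultures for gastric intrinsic factor (GIF) to make sure that they contain countable chief cells.

Second, I will collect matched toxin and vehicle wells before dosing, 24 hours after it ends, and several days later. The 24-hour sample decides success, since markers in the animal start returning by day three.

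Third, I will stain for GIF, GSII and Ki67 and count GIF+ cells in comparable sections of similarly sized organoids. GIF+GSII+ cells get their own column because they could be transitional or regenerating.

Fourth, I will calculate each well's depletion as 1 − (GIF+ cells per organoid section ÷ vehicle mean). This is the number that matters most. Lacking a validated threshold, I will start at 80–90% and refine it in the pilot, requiring that vehicle wells keep their chief cells.

Fifth, I will inspect morphology for actual cell loss, because a living cell can stop making GIF. Extra Ki67 nearby, lower Gif mRNA and higher Rspo3 would add support.

Finally, I will plot Lgr5 from parallel wells against the counts at every time point. Unless they fall together, Lgr5 gets no say in which cultures we use.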